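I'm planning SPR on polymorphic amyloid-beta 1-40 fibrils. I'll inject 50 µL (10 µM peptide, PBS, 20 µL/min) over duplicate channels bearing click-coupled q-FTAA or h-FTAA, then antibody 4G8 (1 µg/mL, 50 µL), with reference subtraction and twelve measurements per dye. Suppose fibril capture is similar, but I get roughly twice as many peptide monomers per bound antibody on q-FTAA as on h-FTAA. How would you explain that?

I picture a fibril flowing past the surface for 150 seconds. It sticks if it presents sites that the tethered dye recognises, then sits in buffer until 4G8 arrives. Held at several points for only minutes, it is unlikely to rebuild its structure.

Could the dye cover the epitope, around residues 17 to 24? Free dye could coat a fibril, but these dyes are anchored and touch only the parts against the surface coating. To explain a twofold difference, q-FTAA would have to hide half the sites available on h-FTAA. Most dye contacts lie where a bulky antibody already has poor access, so I think that is unlikely.

The antibody, at about 7 nM for 150 seconds, probably does not reach saturation. That makes the ratio a relative measure, but similar fibril loading and identical injections keep the comparison fair.

My reading is that the dyes select different populations from the polymorphic mixture, with q-FTAA favouring fibrils that expose roughly half as much accessible 4G8 epitope per peptide. Thicker or more tightly bundled fibrils would do this by burying more monomers, although a different fold could too. AFM or electron microscopy of the captured material would help distinguish those explanations.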